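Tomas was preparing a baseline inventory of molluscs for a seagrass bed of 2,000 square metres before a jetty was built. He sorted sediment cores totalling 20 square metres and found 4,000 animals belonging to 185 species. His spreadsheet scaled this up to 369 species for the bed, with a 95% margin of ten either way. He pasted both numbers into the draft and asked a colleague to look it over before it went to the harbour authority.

Most people would do as Tomas did, fitting a logseries and evaluating Fisher's classical variance at the size of the whole bed. That variance approaches α ln 2, where α is the diversity parameter, regardless of how little sediment was examined. His standard error of about 5 matches √(0.69α), which gives the mistake away. With 1% sampled, expect the real error to be three to five times larger even under a true logseries.

The reviewer asked him to redo it as follows.

1. Return to the observations: s = 185 species, n = 4,000 animals, a = 20 and A = 2,000 square metres.

2. Check that singletons are roughly double the doubletons, and test the logseries fit by chi-squared.

3. Solve s = α ln(1 + n/α), obtaining α ≈ 40.1. Then ω = aα/n ≈ 0.20 and S = α ln(1 + A/ω) ≈ 369, so his central estimate stands.

4. Replace the variance, which is the essential repair. Define U = S − s, x = a/(a + ω) and X = A/(A + ω), and calculate Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x). Chance variation in the number unseen supplies about 184, and parameter uncertainty about 233. The interval S ± 1.96√Var(S) is therefore 369 ± 40.

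5. Verify by simulation. Draw a species count from Binomial(S, p), with p = ln(1 + a/ω)/ln(1 + A/ω). Give each detected species an abundance k ≥ 1 with probability proportional to xᵏ/k, refit, and repeat many times. The spread should match the calculated error, and about 95% of intervals should contain S. Nonparametric estimators are no check, since they give lower bounds.

6. Label the result as conditional on the model. Clumping is omitted, lognormal or geometric abundances can inflate the estimate badly, and a good fit in the cores cannot establish the distribution across the bed. Field validation reaches only to twice the sampled area.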